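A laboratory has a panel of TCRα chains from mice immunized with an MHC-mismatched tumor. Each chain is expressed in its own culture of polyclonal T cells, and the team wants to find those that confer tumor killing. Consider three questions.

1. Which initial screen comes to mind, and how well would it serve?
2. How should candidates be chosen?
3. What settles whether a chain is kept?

1. Most people would first measure proliferation against the tumor. That can miss roughly half of the useful chains, because cells can kill without detectably multiplying. This estimate rests on little evidence.
2. Measure proliferation against both the tumor and splenocytes of its MHC haplotype. Accept a specific response to either, since each can reveal chains that the other misses.
3. A killing assay decides. The cells must outperform control T cells against the tumor and spare a syngeneic one. Include some chains that failed both screens to check for further losses.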